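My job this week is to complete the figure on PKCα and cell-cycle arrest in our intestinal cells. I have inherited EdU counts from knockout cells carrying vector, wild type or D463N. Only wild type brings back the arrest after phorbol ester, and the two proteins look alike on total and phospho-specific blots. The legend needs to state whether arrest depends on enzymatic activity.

I cannot tell yet. A primed protein can still lack non-catalytic functions, and D463N holds ATP at least a thousand times less tightly than wild type. I need D463H beside it, since that mutant is also dead but keeps more affinity and more normal regulation. I will measure each protein's ATP Kd, match expression and recount. Arrest with either mutant would make catalysis dispensable here, while failure of both would favor a requirement. Since other groups' findings are inconsistent, I will also check that D463H follows wild-type turnover in our cells.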